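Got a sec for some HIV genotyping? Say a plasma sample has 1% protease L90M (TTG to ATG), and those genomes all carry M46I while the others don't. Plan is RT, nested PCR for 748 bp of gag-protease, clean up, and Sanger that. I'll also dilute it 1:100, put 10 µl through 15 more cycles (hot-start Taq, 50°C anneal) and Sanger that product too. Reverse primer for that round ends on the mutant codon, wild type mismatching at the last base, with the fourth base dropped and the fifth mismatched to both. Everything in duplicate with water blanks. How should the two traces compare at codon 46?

If both traces showed only methionine despite clean blanks and matching duplicates, I'd work back to wild type priming in the selective round. Water can't reveal that, and once extended, a misprimed strand amplifies normally. With a 99-fold excess, wild type would draw level if it primed at about 1% of the mutant's efficiency. A lone terminal T:T mismatch might leak that much, but your dropped base and extra mismatch already destabilise the 3′ end, so wild type should fare much worse, even at 50°C. Hot start and stopping at 15 cycles also help. I'd expect minor leakage at most.

The other invisible step is template switching during the nested PCR, which could uncouple the mutations. They're only about 130 bases apart, though, and around half the mutant molecules would need a crossover in that stretch to lose the majority call. A small fraction is far likelier.

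So, given enough input RNA to sample a 1% variant, the general trace should read ATG (Met) at codon 46, with the mutant far below Sanger's roughly 15–20% detection limit. The selective trace should read mainly isoleucine, usually ATA, perhaps with a small G underneath at the third position. That switch supports linkage of M46I to L90M.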